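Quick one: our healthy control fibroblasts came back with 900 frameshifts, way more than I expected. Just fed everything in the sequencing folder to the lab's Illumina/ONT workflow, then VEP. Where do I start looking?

Start with which reads the workflow picked up. A healthy genome usually has a few hundred frameshift annotations before stringent filtering, and my first suspect for the excess is Nanopore homopolymer error, particularly if the folder held R9 data, fast basecalls or a fastq_fail directory. Check the log for the input files, each platform's depth and whether the caller's model matches your chemistry. Look for stray samples while you're there.

Even with the right model, adding shallow R9 reads (around 10×) to adequate Illumina (20× or more) can make indel calls worse. That doesn't hold for every workflow, so test yours by rerunning with only that sample's Illumina reads and a short-read model. If the count collapses, and the lost calls are mostly one-base indels in homopolymers, use Illumina for small variants and keep ONT for phasing and structural variants.

If it stays high, check the counting. VEP reports consequences per transcript, so one variant can appear many times. Keep only PASS calls with a non-reference genotype, run with --pick and count unique sites. This takes minutes, so do it while the rerun is going. Confirm too that the VEP cache matches your reference build.

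Then compare the survivors with gnomAD and view a dozen novel ones in IGV. Most real frameshifts in a healthy donor are already known, so a largely novel set still points to artefacts. I would only suspect the cells if many novel calls have clean Illumina support, in which case compare an earlier passage.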